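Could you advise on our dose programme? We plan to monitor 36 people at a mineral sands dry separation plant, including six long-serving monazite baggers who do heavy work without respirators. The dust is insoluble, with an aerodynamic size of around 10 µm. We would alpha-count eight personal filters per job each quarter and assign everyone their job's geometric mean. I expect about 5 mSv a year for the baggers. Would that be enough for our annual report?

Add a bioassay cross-check for the baggers, and switch to arithmetic means. With dust like yours, bioassay can imply intakes several times those from job-group sampling, and geometric means understate cumulative intake.

Sample each bagger repeatedly, check that your sampler suits coarse dust, and correct the counts for self-absorption. These steps may not close the gap.

Next, predict urinary thorium from the corrected records. If it should be detectable, analyse two or three 24-hour urines from each bagger and from unexposed controls by ICP-MS. Divide net daily excretion by the ICRP prediction for 1 Bq/day over each person's exposure period to get Bq/day. Begin with Type S, 10 µm, nose breathing and 1.7 m³/h, then try 5 and 15 µm, mouth breathing and other dissolution rates. The gap depends on those choices, and the comparison cannot say which intake is true, so report both.

Rough agreement calls for occasional rechecks. If urine gives lower intakes, examine solubility and any respirator use before reducing doses. If it consistently gives higher ones, tighten dust control at bagging and investigate samplers and particle size.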